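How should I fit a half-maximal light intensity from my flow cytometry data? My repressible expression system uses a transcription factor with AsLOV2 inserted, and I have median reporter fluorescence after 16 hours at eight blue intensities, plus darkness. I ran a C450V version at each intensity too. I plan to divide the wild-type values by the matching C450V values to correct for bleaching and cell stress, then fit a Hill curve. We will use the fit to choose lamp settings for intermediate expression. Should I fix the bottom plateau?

Replace C450V as your denominator before fitting anything, and try Q513L (full-length phototropin numbering) instead. Overnight, C450V can still switch in the wild-type direction, perhaps because its flavin is photoreduced. If it falls twentyfold while the parent falls about 150-fold, division leaves less than tenfold. That raises your bottom plateau and can shift the midpoint, giving you the wrong lamp settings. I532E/A536E can switch just as much, so do not use it to fix the plateau either.

Q513L disrupts the relay from the flavin to the Jα helix. Run it, the parent and the factor without AsLOV2 at every intensity for 16 hours. Subtract the autofluorescence of plain cells, and calculate (dark − background)/(light − background).

Accept Q513L if that ratio stays near one and its output resembles the dark parent's, since a dead protein is also flat. Other labs have had mixed results, and it may not lock your fusion. Any decline shared by the insert-free factor estimates the nonspecific light effect. Correct for that alone, then fit with the bottom plateau free.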